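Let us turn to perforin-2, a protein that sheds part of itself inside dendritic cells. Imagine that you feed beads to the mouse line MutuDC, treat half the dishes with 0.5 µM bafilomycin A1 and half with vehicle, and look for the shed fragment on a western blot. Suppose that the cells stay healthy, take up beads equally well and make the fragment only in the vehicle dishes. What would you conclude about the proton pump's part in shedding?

You may remember that bafilomycin can mislead when a process survives it. In MutuDCs, this dose leaves a little acidification and saporin still escapes phagosomes, although ammonium chloride abolishes measured escape for reasons that remain unsettled. Labs differ on that result, so in such a case you would try both drugs and check pH yourself.

But our fragment disappears. Bafilomycin has already blocked the process, which leaves no negative result for leftover acid to explain. Read the blot in the ordinary way, and report that it supports a requirement for proton pump activity.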